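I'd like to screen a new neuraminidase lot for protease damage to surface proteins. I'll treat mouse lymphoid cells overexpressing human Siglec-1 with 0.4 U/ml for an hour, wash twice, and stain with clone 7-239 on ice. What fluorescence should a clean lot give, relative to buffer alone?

Your enzyme alters the molecules surrounding your reporter protein, and a probe's signal depends on whether its site is open as well as whether it is there. Huntingtin clumps illustrate this: one antibody leaves their centres dark while another fills them, probably because the sites differ in availability.

On your cells, neighbouring sialic acids mask Siglec-1, making the buffer baseline too low. A contaminated lot could destroy some receptors, expose the rest, and pass with unchanged fluorescence.

Expect a clean lot to raise 7-239 staining without adding receptor, because even this nanomolar antibody is hindered by the sugars. You'll have to measure how much. Judge receptor loss with 7D2, which is also ligand-blocking but rises only slightly. Titrate it on both groups, stain in separate tubes, and investigate any lot that reproducibly lowers its background-subtracted median.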